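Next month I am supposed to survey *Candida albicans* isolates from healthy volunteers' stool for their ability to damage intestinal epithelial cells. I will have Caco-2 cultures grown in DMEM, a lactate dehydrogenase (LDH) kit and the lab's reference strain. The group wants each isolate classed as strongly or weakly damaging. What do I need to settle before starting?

The natural first move is to infect in serum-free DMEM and trust the plate if the reference works. But such a vigorous control could pass while weaker strains go undetected.

I know that vaginal isolates can filament poorly in shaken, serum-free DMEM even as the reference makes hyphae, and that most filament in buffered RPMI-1640. That comes from one collection, without epithelial cells, and RPMI's benefit for damage readings isn't established. For gut isolates on Caco-2, it's a risk worth one plate.

After checking that the cells tolerate RPMI, I'll serum-starve confluent wells overnight. Four isolates and the reference will go into each medium, without serum or phenol red, at one yeast per 100 cells and a higher dose, under CO₂. Both media need their own uninfected and fully lysed wells. I'll check morphology at 4 and 24 hours, then assay LDH.

If only the reference registers, I'll try longer or use another medium. If both media clearly sort the isolates alike, I'll keep DMEM, and if only RPMI shows their damage, I'll run the survey there.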